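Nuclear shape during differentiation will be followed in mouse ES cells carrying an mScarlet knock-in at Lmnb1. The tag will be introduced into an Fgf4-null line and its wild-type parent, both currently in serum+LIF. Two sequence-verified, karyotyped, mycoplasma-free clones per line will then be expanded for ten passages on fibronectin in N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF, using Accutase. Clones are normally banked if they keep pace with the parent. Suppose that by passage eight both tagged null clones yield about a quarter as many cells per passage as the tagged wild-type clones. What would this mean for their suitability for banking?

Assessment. A fourfold shortfall per passage is too large to attribute to counting noise, but its meaning depends on the comparator. The banking rule asks whether a clone keeps pace with its own parent. The proposed observation compares tagged null cells with tagged wild-type cells, which answers that question only if the two untagged lines grow equally in this medium.

There is a reasonable case that they should. Autocrine FGF4 acts largely through MEK and ERK, which PD0325901 inhibits in both lines, and naive cells do not ordinarily need that signal to self-renew. On this argument, slow null clones would be defective. However, the inhibitor leaves other receptor outputs, including PI3K signalling, available to wild-type cells, and losing the ligand could deepen the suppression of residual ERK activity. Insulin and LIF provide some compensation, but growth in serum cannot establish that this is sufficient. The null line may also carry unrelated differences from its derivation that emerge only during prolonged serum-free culture.

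Damage from tagging is less persuasive. The wild-type clones carry the same fusion, ES cells tolerate considerable disturbance of lamin B1, and two verified, karyotyped clones are unlikely to have independently acquired similar growth defects. An interaction between tag and genotype remains possible, but requires an extra assumption. Mycoplasma has been excluded. Loose attachment to fibronectin or poor survival after Accutase could reduce recovery substantially, yet with identical handling, either would again point towards a property of the null background.

The result would therefore not establish that the clones are unsuitable. A deficit inherited from the null parent and exposed by these conditions is the likelier reading, held with moderate confidence because FGF4 loss alone would not clearly predict so large an effect. The untagged null parent should be carried through the same ten passages alongside them, with matched seeding. Clones that match it meet the banking criterion, whatever the wild-type yield, and only clones that fall well behind it should be rejected for growth.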